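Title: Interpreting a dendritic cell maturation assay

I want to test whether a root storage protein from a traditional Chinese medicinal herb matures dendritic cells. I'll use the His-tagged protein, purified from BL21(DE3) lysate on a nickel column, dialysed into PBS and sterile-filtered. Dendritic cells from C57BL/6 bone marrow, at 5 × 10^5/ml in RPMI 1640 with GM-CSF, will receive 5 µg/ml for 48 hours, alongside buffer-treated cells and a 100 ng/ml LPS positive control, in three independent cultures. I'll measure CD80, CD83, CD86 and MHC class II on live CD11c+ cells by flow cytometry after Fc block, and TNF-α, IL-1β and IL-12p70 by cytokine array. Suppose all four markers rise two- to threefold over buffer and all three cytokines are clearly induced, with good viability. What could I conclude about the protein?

Your protein comes from E. coli, so consider what travels with it. BL21(DE3) endotoxin commonly carries through nickel purification, forms aggregates that dialysis retains, and passes sterile filters. Bone marrow dendritic cells respond to roughly 0.1 to 1 ng/ml LPS. At your dose, contamination of just 0.02% by mass supplies 1 ng/ml, and a single-column preparation can easily exceed that. This could produce your whole marker and cytokine pattern with good viability, and neither control would reveal it. Bacterial lipoproteins could also contribute through TLR2, though probably less.

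You could conclude that the preparation matures dendritic cells, but you couldn't credit the protein, and endotoxin is the likeliest explanation. Measure it, remove it by Triton X-114 extraction followed by detergent clearance, and retest, aiming for below roughly 0.05 EU/ml in culture. Include an empty-vector mock purification and an LPS titration spanning the residual level. Proteinase K digestion should abolish genuine protein activity while sparing an LPS control, whereas boiling or polymyxin B alone is inconclusive. Activity in TLR4-deficient cells would argue against LPS, although its loss wouldn't distinguish LPS from a true TLR4 agonist. The strongest evidence would be protease-sensitive activity from low-endotoxin protein made in a nonbacterial host.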